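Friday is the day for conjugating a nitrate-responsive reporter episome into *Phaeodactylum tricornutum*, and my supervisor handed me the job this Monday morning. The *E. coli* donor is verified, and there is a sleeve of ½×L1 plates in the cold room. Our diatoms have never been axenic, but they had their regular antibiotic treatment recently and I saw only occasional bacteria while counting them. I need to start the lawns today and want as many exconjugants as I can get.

Using the ready-made plates would save a morning, but I would expect only half the diatoms that agar with 5% LB provides. Concentrating the harvest would not fully compensate, because cells from plain agar also give about half the exconjugants at equal density. The occasional bacteria I saw are too few to justify that sacrifice.

So today I will autoclave 10 g agar in 450 mL water and, at 50°C, stir in 500 mL sterile L1 plus 50 mL LB. The lawns get four days on this at 18°C under lights, and the spare plates will do for mating.

On Friday I will rule out bacterial overgrowth by microscopy and prepare 5 × 10⁸ diatoms/mL. I will resuspend 50 mL of donor at OD600 0.8–1.0 in 600 µL SOC and plate 200 µL of each partner together. They get 90 dark minutes at 30°C, then two days of recovery before selection.

The evidence is slim and strain-specific, so I will also mate an equal number of cells grown on the cold-room plates.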